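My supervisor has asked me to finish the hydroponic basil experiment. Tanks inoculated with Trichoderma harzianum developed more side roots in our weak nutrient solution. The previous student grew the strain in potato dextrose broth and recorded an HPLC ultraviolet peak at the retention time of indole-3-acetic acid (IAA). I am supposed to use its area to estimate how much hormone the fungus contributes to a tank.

I can't scale from that flask to a tank. A genuine producer may make no detectable IAA in dilute plant medium, however well supplied with tryptophan, and extra side roots don't prove otherwise. Using HPLC does nothing to fix the choice of medium.

So I need parallel cultures in potato dextrose broth and our nutrient solution, each with and without 10 mM tryptophan, plus uninoculated blanks. If the solution needs sugar to support growth, I'll record that departure from tank conditions. I'll extract the filtrates at pH 3 with ethyl acetate, away from light, and spike spare medium to measure losses.

Retention time has the same weakness as position on a TLC plate, since another metabolite can share it. I want a peak that grows with tryptophan, a matching spot of the right colour with van Urk-Salkowski spray, and an extract that induces DR5::GUS. Mass spectrometry can settle identity and look for traces.

Should only the broth qualify, I'll give no tank estimate. Basil roots might still trigger production, so I would next analyse water from inoculated and uninoculated tanks.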